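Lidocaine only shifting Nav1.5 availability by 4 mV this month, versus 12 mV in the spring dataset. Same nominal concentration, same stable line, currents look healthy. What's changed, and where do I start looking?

My first suspect is a changed voltage protocol, followed by less lidocaine reaching the channels. Compare the protocols stored in an actual spring recording and a recent one. Shorter conditioning pulses may not let binding equilibrate, and a repolarizing gap before the test pulse allows recovery. Restore the spring holding potential and timings. Conditioning for 500 ms to 1 s from about −120 mV is a reasonable starting point.

If those match, make fresh lidocaine, check the salt form and dilution, and measure flow through the drug line. Check the final solution's pH at recording temperature too, because acidity reduces the neutral fraction that crosses the membrane.

Next, compare control midpoints and time since break-in. Nav1.5 availability drifts negative during whole-cell recording, particularly with fluoride internals, so the spring shift could have included more drift. A spring effect that failed to wash out would support this. Use a fixed settling period, around ten minutes, and subtract the shift in time-matched vehicle cells.

For the next session, run control, fresh drug and washout in four or five cells under spring conditions, matching temperature and series resistance compensation. If 12 mV returns and reverses, change back one thing at a time. If it stays at 4 mV and drift cannot explain the difference, try another lidocaine lot and thaw an early passage.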